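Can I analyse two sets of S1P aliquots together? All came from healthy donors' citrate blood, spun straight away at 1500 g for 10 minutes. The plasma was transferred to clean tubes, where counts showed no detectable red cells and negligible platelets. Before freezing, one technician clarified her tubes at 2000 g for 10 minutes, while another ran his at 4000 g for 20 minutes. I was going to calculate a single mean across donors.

Yes, go ahead with the single mean.

Spin differences deserve attention when the tube contains whole blood. A moderate spin can remove the large platelet contribution to S1P, whereas 2000 g or more for 20 minutes can nudge the concentration back up, possibly by compressing erythrocytes. In that situation, the moderate preparation may read somewhat lower, provided counts confirm platelet removal, which differs unpredictably among labs. Reports of the rise are inconsistent, so anyone changing their first spin should check with split blood.

Your protocols diverged only after the plasma had been separated and counted. There were no red cells to compress and hardly any platelets left to pellet. The only spin that involved whole blood was identical for everyone, so there is no reason to apply a conversion factor to either technician's tubes.

Treat citrate dilution the same way throughout, randomise the run order and use your normal calibrators and controls. Average any replicate aliquots within each donor, then report the mean across donors with its standard deviation and confidence interval.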